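Does a label cancel out if every sample gets it? Antibody used to mark a protein leaving endothelial cells traps that protein at its exits. Add an actin-disrupting drug, and secretory granules fuse with one another far more often, although either treatment alone does little. The drug wrongly gets all the credit.

In yeast, a tagged fragment used to follow prion aggregates can erase the size difference between mutant and normal aggregates, possibly by attracting the proteins that break them up. One label creates a difference and the other conceals one, because both take part in the process they report.

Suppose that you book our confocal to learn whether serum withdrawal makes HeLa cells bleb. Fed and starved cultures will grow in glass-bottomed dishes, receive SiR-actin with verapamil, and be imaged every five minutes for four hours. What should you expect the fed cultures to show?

Your label also binds the working structure, so even your controls are treated cells. SiR-actin corresponds to the antibody or fragment, and starvation to the drug or mutation. Expect that the fed cells may bleb too. Starvation could then look more harmful than it is, or its effect could be lost in the background.

In HeLa cells, SiR-actin with verapamil can cause blebbing within an hour. Even alone, 100 nM for six hours can produce blebs and aggregates, probably because it stabilises filaments. We recommend the weaker-binding SiR-XActin, which labels evenly without these artefacts. Add 0.5–1 µM about two hours ahead, omit verapamil and do not wash. Include it in the serum-free medium, since the signal washes out quickly. Before booking, compare blebbing with solvent-only cultures in transmitted light, both fed and starved.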